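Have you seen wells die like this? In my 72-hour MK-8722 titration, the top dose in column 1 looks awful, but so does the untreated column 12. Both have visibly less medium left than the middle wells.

That pattern is typical of edge evaporation. Outer wells lose the most water over 72 hours, concentrating salts and drug, and your untreated column 12 shows that the damage can happen without MK-8722. The top dose might also be toxic, but this plate cannot separate dose from position.

Repeat using only the inner 60 wells, with 150 to 200 µL of medium each, and fill the perimeter with 200 µL of sterile PBS. Top up the incubator water tray and keep the plate away from the door and fan. Vary dose positions between replicate rows and match DMSO throughout, ideally at 0.1% or less. Leaving freshly seeded plates at room temperature for 20 to 30 minutes also helps cells settle evenly.

Then compare the top dose with vehicle in neighbouring interior wells. If both look healthy, evaporation explains it. If only the top dose suffers, look for precipitate and count live and dead cells, since sustained AMPK activation can slow growth and skew ATP or MTT readouts. At around 10 µM, MK-8722 can also impair mitochondria, so check oxygen consumption before attributing damage at such doses to AMPK. Should interior wells still lose volume, use a humidified secondary chamber or replace the medium and drug daily.

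I wouldn't fit a curve normalised to column 12, because those damaged controls will inflate every other viability value.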